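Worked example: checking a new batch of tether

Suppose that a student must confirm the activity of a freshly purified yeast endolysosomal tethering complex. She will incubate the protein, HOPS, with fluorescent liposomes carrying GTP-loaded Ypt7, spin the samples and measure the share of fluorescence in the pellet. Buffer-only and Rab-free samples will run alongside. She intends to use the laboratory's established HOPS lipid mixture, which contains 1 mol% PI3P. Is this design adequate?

It is. Lipid choice becomes a trap when such a recipe is borrowed for yeast CORVET, which needs high PI3P and a suitable background to tether Vps21 liposomes efficiently. For that complex, the default is 10 mol% PI3P in a full dilinoleoyl vacuole-mimicking mixture.

Here, however, the pair is HOPS and Ypt7. HOPS is much less selective about membranes, and the recipe is already established for it. The student should keep her usual lipids, run the assay as planned and count pellet signal above both controls as Rab-dependent tethering.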